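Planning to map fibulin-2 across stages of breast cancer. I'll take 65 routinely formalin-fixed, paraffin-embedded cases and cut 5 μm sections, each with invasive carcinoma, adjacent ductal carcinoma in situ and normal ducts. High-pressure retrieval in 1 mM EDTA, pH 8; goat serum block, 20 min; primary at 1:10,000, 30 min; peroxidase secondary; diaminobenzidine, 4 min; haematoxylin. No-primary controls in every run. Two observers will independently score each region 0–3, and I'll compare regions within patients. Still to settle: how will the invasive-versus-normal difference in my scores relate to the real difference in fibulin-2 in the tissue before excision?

Diaminobenzidine reports how much accessible epitope survives processing, so the question is whether invasive and normal regions would score differently if their fibulin-2 were equal.

Poor fixation could make tumour look falsely negative. However, your regions are neighbours in one section, sharing ischaemic time, processing, retrieval and staining. To create a consistent difference, the damage would have to follow histological boundaries across many of the 65 cases, whereas fixation gradients mostly follow distance from the specimen surface. That should spoil occasional blocks at most. Staining of vessel walls within the tumour would show that the epitope survived there.

Signal could also appear without fibulin-2. Your no-primary controls cover endogenous peroxidase and secondary binding, though not cross-reactivity of the primary. At 1:10,000, nonspecific binding should be low, and the expected extracellular pattern around ducts and vessels would be reassuring.

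A consistent score difference should therefore reflect the direction of the real difference in local fibulin-2 before excision. It won't give the magnitude, because the stain saturates and the scale is ordinal: 3 versus 1 is not threefold, and 0 means below detection. Go ahead, score the same compartment in each region, and report paired shifts in staining.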